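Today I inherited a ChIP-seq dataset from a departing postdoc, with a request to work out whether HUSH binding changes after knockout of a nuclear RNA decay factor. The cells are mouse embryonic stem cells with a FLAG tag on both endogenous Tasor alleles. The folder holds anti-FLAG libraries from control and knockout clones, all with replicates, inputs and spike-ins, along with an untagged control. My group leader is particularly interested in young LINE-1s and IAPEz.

These reads come from DNA that was crosslinked to the tagged protein and pulled down with it, so they reflect every complex that protein belongs to. I should ask whether it belongs to more than one.

That would be a real concern with MPP8. It also binds independently of HUSH at TRIM28-occupied LTR elements, so at IAPEz it can go up while HUSH goes down. I would then need TASOR profiles for both genotypes and a breakdown of the MPP8 changes by TRIM28 occupancy.

Here, though, the tag is on TASOR itself, the subunit that defines HUSH, and it was measured in both conditions. Extra MPP8 arriving with TRIM28 would not be counted by this pull-down. I need no additional ChIP to assign the signal.

I will do the standard differential analysis: call peaks against input, remove those seen in untagged cells, scale by spike-in, and estimate log2(knockout/control) across replicates. I will summarize young LINE-1s and IAPEz as requested and report the changes as changes in HUSH occupancy.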